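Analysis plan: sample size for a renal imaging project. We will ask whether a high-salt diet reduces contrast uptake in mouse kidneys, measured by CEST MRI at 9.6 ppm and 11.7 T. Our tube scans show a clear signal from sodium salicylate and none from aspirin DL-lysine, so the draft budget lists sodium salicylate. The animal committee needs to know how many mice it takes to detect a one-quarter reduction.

Settle the agent before calculating numbers. Esterases turn aspirin into salicylate within minutes, and intravenous aspirin DL-lysine can give faster, roughly threefold greater kidney contrast, apparently through better delivery. Injecting salicylate itself therefore sets no ceiling.

Because evidence is thin, pilot both at 300 mM, 100 µL, confirming tolerability. Measure baseline-subtracted contrast at the 30–40 minute peak. For each agent, calculate n ≈ 16(SD/d)² per group, where d is one quarter of mean contrast (80% power, two-sided 5% significance). Budget for the tolerated agent requiring fewer mice.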